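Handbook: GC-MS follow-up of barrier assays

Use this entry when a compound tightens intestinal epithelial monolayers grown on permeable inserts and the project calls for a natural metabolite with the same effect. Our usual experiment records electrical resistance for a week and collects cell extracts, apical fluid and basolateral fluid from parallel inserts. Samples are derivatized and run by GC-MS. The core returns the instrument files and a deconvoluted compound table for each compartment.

Rank metabolites by whether they respond to the active compound alone, and look up both cellular gains and losses in the raw data from both chambers. Sorting by largest increase favors bystanders and can lose exported signals.

1. Obtain a structural or same-target relative that does not raise resistance. This control matters most because it exposes irrelevant responses. Verify that it reaches its target, or the comparison will mislead.

2. Run baseline, vehicle, active and inactive groups together, collecting all three compartments. Use pilot expression data to sample before tightening, which limits downstream consequences. If the relative was omitted, do a targeted repeat before ordering chemicals.

3. Remove medium ingredients and changes common to vehicle. Keep significant decreases alongside increases, because export can drain a metabolite that cells are actively making.

4. Apply ANOVA and Tukey's test. Start the list with metabolites for which the active group differs from both controls and those controls look alike. Follow with other active–inactive differences, then shared changes, which track tightening least well.

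5. Integrate each candidate's characteristic fragment ion at its retention time in both fluids, with the intensity cutoff disabled. Dilute peaks often miss the core's tables. Promote anything rising in either chamber, and retain undetected candidates. If no relative exists, rank on this evidence and reserve places for both cellular directions.

6. Dose inserts with the exact leading metabolites, in underivatized form, and record resistance and viability. Use class stand-ins only for low ranks, since small structural differences can abolish activity.

7. Test neighbors and breakdown products of hits to establish what acts. Check production by assaying the biosynthetic enzyme and labeling each building block, as one label may vanish into a large pool. Check membrane damage before reporting secretion.

This procedure has little validation behind it. Expect many losses to reflect consumption or slower synthesis, and let steps 6 and 7 decide.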